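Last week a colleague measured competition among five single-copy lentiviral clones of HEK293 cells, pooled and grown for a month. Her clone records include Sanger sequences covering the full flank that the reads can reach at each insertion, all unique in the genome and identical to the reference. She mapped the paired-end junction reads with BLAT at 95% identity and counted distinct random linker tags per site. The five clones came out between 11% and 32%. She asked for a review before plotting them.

Keep the analysis as it is and plot the fractions. A 95% whole-read identity cutoff becomes dangerous when the DNA beside an integration differs from the reference. Every read from that site carries the same difference, so almost all can be rejected together, removing the clone and inflating its competitors. Where flanks are unknown, that is a reason to filter on mapping quality and junction integrity and to test the filters on known clones.

Here the pool contains only five integrations, and every flank has been sequenced and matches the reference. There is no shared mismatch for the filter to act on. Scattered sequencing errors will cost some reads, but they will not erase a site. All five expected clones are also present in her output, so remapping would have nothing to rescue.

Her counting is appropriate too. Shear lengths can run out for large clones, but she counted random tags, which identify individual molecules. Each clone's share is its distinct tags divided by the sum for the five sites, and she can report those values.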